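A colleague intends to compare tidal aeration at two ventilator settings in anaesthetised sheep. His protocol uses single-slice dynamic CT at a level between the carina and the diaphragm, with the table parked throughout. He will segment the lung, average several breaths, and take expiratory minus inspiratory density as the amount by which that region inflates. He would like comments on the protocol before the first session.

The protocol needs a short pilot, because the lung can slide while the plane stays put. In ventilated pigs on contrast-enhanced dynamic CT, lung at this level is denser towards the head, and caudal movement probably conceals part of the inspiratory fall. Findings vary between laboratories even in pigs, so he needs to find out what his sheep do.

In a few animals, he should record three contiguous 5 mm slices at once during ventilation, centred on his level, borrowing a multislice scanner if necessary. With his usual contrast conditions and segmentation, he should compare their mean densities separately for each breath phase and any injury group. A vessel branch will show which way the tissue travels.

Cranially rising density with caudal travel would make his fall a probable underestimate of the tissue's own change. An even profile would suggest little motion bias, while the reverse slope could inflate the fall. The review recommends adding the pilot, reporting uncorrected fixed-plane values, and withholding the word "conservative" unless both conditions hold.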